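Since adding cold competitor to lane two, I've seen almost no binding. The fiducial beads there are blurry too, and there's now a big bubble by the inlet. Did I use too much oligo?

Probably not. Excess oligo wouldn't blur the beads, so the likelier problem is air introduced during the addition. A bubble can block delivery, disturb focus lock or strip the surface as it passes. Check these in order:

- Refocus on the beads far from the inlet, reset the focus lock and check the TIRF angle. If they stay blurry, look for air in the immersion oil or a leak under the coverslip, then clean and re-oil.
- Draw the bubble back out through the inlet, since pushing it along the lane can damage the surface. Refill with degassed buffer.
- Once the beads are sharp, wash with about ten lane volumes and add imager without competitor.

If binding returns, add the competitor again. Losing events with the beads still sharp would then point to real competition, so try 1, 3 and 10 times the imager concentration. An unlabeled copy of the imager reduces visible events once it occupies much of the target, whereas a strand complementary to the imager can soak it up at roughly equal concentration.

If binding doesn't return and an untouched lane looks normal, the surface has probably dried or been stripped, and a fresh lane is your quickest fix. Next time, bring solutions to room temperature and join the tip to a droplet on the inlet before pipetting.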